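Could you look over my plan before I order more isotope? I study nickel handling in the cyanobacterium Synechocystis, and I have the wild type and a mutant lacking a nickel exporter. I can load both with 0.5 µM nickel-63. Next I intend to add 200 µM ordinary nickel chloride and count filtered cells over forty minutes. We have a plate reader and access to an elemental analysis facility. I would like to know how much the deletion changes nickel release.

Hold off on using 200 µM for both strains. That nickel enters the cells, and the mutant may accumulate enough to inhibit it or dilute its internal tracer. Either would slow label loss and could exaggerate the effect of the deletion.

1. Measure each strain's half-inhibitory concentration for growth (IC50) in your assay medium. Do not borrow the wild-type value, because losing exporters can lower it over a hundredfold.

2. Start near a tenth of each IC50 and test several doses, including one that both strains tolerate well. Keep a large excess over tracer, reducing the tracer if necessary.

3. Estimate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L is the tracer concentration and U is the chase concentration. If much remains, report a net rate. Run a parallel chelator chase, trying 100 µM EDTA, to suppress uptake without adding nickel. It will not necessarily increase the rate.

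4. Measure total cellular nickel by ICP-MS before and after every chase. This is the essential check, because counts cannot reveal unlabeled nickel. Parallel cells loaded with enriched nickel-61 can give both total metal and retained label.

5. Fit C(t) = C0 × exp(−kt) and calculate the initial rate as k × C0. Compare k and the fraction retained too, alongside unchased cells. A fitted C0 above the measured load inflates the rate.

6. Wherever label loss slows while total nickel soars, treat the dose as overload and compare the strains at a lower one. Do not call that reduced total export, since tracer flux equals total flux times the labeled fraction of the exportable pool.

The evidence for this effect comes from zinc in one bacterial species, and it does not separate inhibition, dilution and surface binding. Steps 4 and 6 will show whether it matters for your cells.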